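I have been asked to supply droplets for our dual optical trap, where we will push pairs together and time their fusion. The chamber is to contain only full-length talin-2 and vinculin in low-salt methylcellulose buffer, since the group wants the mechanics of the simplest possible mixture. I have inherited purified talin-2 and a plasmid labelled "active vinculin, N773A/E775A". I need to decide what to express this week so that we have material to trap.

That plasmid will probably leave me with nothing to catch. Nothing else in the chamber opens talin, so vinculin has to be released at both head–tail contacts, and N773A/E775A deals with only one. I will build K944Q, R945Q and K1061Q into it and express the full-length protein with all five changes. Using D1 alone is no shortcut, as it binds talin without making droplets. This requirement comes from low-salt, crowded conditions like ours, and I will confirm on a coverslip that droplets form before loading the trap.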